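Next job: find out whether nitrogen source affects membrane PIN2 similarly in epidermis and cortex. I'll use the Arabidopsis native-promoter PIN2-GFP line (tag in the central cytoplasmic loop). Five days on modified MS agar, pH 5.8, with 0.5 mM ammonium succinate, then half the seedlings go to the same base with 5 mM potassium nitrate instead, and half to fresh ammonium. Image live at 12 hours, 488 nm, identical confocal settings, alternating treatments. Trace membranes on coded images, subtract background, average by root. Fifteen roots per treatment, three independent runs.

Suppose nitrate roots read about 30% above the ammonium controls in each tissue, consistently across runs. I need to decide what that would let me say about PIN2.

Our signal is the number of fluorescent tags at the membrane multiplied by their brightness. Could we get 30% with no change in PIN2? GFP dims in acid, and ammonium uptake acidifies the cell wall while nitrate uptake alkalinises it. Our tag, however, faces the regulated cytosol. With a pKa near 6, a generous drop from pH 7.3 to 7.1 costs roughly 3% of its fluorescence. We would need a sustained pH near 6.4, which is implausible on 1 mM ammonium. With PIN2 unchanged, we should see nearly equal readings.

Could depth distort the tissue comparison? We lose more light from the cortex, but comparing each tissue with its own control largely cancels that loss. Nitrate would have to change transmission substantially, and equally at two depths, to imitate this result.

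We can therefore say that, at 12 hours, membrane PIN2-GFP is about 30% more abundant on the nitrate medium than on ammonium, with a similar proportional response in epidermis and cortex. The confidence interval on the tissue difference tells us how similar. Whether synthesis, delivery or removal changed remains open.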